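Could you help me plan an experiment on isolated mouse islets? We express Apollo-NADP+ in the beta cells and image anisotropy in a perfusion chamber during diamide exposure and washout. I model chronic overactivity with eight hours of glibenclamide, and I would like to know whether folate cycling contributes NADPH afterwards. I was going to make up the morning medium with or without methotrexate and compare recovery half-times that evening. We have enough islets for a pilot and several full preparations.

A quick run of that design could wrongly rule out folate cycling. Prolonged methotrexate can erase the signal, possibly by inhibiting NAD kinase and preventing stress from enlarging the NADP+ pool. Late inhibition instead leaves the extra NADP+ oxidised, which lowers the plateau without detectably changing the half-time.

1. Keep the full stress period, since a shorter one may not allow adaptation. Start with 20 µM glibenclamide for eight hours.
2. Add 50 µM methotrexate or vehicle for the final hour only. This matters most, so stagger dishes to preserve both intervals. These are zebrafish settings, and your pilot must re-establish doses and timing for islets and estimate the deficit's size.
3. Include eight-hour co-treatment and unstressed islets with and without methotrexate. Give another stressed group 200 µM UK5099 for the last hour as a positive control for slowing. Replicate across preparations.
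4. Record five minutes of baseline, five of diamide and ten of washout. The larval diamide dose is 10 mM, so titrate it until oxidation levels off and unstressed islets recover within about five minutes.
5. Fit the phases separately, leaving the final level free. With r as anisotropy, calculate the plateau shift as r(20 min) − r(5 min). Take half-time as the time to half of each islet's own recovery.
6. Check that diamide drops have similar depth and speed, since differences may mean unequal delivery. Compare absolute baselines, and confirm that an unresponsive sensor variant stays flat.

Folate involvement would appear as a negative shift relative to vehicle in stressed islets given late methotrexate, with no such deficit after co-treatment or without stress. The evidence would still be pharmacological. Try a second inhibitor, LY345899, and measure NADP pools before attributing the timing effect to NAD kinase.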